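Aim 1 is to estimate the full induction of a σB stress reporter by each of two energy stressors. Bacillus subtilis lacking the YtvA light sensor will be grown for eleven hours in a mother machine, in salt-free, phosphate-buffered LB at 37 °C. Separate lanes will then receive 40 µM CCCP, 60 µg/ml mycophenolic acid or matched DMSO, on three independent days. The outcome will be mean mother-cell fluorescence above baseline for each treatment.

A shared endpoint within the first hour is the conventional choice, but it would miss most of the mycophenolic acid response. In this system, that signal is only half-maximal at roughly three hours and remains elevated. CCCP acts about ten times faster, and its signal subsides.

One pilot will therefore fix separate scoring windows. Time zero will be drug arrival, measured with dye. Frames will be collected every ten minutes for at least ten hours, continuing until the slow curve levels off. All three replicates will score CCCP at its early peak and mycophenolic acid on that measured plateau.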